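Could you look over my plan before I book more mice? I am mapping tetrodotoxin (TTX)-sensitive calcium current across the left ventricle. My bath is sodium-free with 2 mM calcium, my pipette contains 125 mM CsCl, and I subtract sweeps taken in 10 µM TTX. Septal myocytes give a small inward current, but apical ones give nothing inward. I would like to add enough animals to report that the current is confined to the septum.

Change your pipette solution first. Cs⁺ slightly permeates Na⁺ channels, and in your bath its efflux can exceed Ca²⁺ influx. TTX blocks both, so subtraction returns their sum. This can completely hide the apical Ca²⁺ current, however many mice you add.

Record both regions again with impermeant N-methyl-D-glucamine (NMDG⁺) inside: 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. Keep Cs⁺, K⁺ and Na⁺ out of both solutions, including the titrants.

Hold at −100 mV and step from −90 to −25 mV in 5 mV increments. Repeat in TTX, subtract, divide by capacitance, and compare whole current–voltage curves. Inspect each cell before averaging. If the difference is still outward, allow longer dialysis and check for drift. The inward current should vanish when you hold at −50 mV, yet resist 100 µM Ni²⁺ and 1 µM verapamil.

Expect an apical current smaller than the septal one, with similar voltage dependence. The evidence for this is limited, so confirm it by trying both pipette solutions on cells from one isolation.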